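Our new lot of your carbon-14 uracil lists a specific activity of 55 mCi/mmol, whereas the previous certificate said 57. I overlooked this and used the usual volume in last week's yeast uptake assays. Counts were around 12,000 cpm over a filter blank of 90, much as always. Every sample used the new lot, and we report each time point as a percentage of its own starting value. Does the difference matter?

No, your results stand and there is no need to repeat the assays. Every sample used the same lot, so specific activity cancels when you express each time point as a percentage of its starting value.

The change is only about 3.5%. If both lots have the same radioactive concentration, your usual volume delivered the same radioactivity with about 3.6% more uracil, which is too little to matter here. Your counts are also more than 100 times the blank.

Record the new lot number, and use 55 mCi/mmol (about 122 dpm per pmol) if you ever calculate absolute uptake.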